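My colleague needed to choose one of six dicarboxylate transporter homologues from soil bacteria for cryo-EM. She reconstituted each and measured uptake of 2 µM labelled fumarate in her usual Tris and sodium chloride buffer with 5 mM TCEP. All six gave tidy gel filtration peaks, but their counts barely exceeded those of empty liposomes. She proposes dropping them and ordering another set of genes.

These counts cannot justify discarding any candidate. TCEP is a tricarboxylate and, despite its size, can silence a dicarboxylate transporter at 5 mM. Any millimolar ingredient sharing the substrate's binding groups should be presumed inhibitory until cleared. She should repeat the screen with no reductant, 5 mM β-mercaptoethanol, 0.5 mM TCEP and 5 mM TCEP, keeping pH, sodium and potassium equal and retaining the empty liposomes. Failure only at high TCEP would implicate the buffer. Sensitivity is poorly mapped across homologues, so she should check each, then rank them on their uninhibited rates.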